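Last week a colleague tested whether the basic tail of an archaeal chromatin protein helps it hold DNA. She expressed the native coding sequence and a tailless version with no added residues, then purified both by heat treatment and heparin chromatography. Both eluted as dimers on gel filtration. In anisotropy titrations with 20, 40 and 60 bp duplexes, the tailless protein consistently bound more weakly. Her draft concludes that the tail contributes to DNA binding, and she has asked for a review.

The conclusion is sound, and she can proceed with the ordinary comparison of affinities.

My first check on a deletion experiment is whether anything is fused to the proteins. An affinity tag can obstruct a secondary DNA contact without noticeably affecting the intact protein. Once the main contact has been deleted, that same obstruction becomes costly, and the missing region gets blamed for the entire loss. Such experiments need repeating with the tag removed or relocated.

Her proteins have no added residues, so there is no tag to cause this. Making fusions at either end would add work without testing any weakness in her argument. She has also seen the same direction of effect on three DNA lengths, and gel filtration gives no sign that the deletion disrupts the dimer.

For the final version, she should divide the tailless KD by the intact KD for each duplex and give the uncertainty from her replicates. Her word "contributes" is the correct one, since binding weakens but survives. I recommend accepting the analysis.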